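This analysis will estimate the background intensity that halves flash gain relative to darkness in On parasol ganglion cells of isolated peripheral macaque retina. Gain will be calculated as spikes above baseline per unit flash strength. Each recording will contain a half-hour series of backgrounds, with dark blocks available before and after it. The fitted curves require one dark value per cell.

Dark blocks will not automatically be pooled. In these cells, background light lifts dark gain slightly toward peak gain, so pooling can raise the denominator and lower the estimated halving intensity.

Using three fixed flash strengths in fresh tissue, we will compare dark gain initially, after thirty minutes of darkness, and after the series. Measurements near 0.05 photoisomerizations per rod per second, where gain is reproducible, will bracket the series. If only post-light dark gain moves beyond trial variability, our first remedy, still unproven, will be to normalize solely to pre-exposure responses.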